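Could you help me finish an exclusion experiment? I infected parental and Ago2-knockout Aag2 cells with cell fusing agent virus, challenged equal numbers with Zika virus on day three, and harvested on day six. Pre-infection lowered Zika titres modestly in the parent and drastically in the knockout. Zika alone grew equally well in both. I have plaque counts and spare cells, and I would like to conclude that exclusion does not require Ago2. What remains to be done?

A normally harmless insect virus can severely damage cells lacking RNA interference, and damaged cells yield little challenge virus. Your knockout could therefore have lost normal exclusion and still give the lowest titres. Day-three counts miss later damage, and Zika-only controls cannot reveal harm from the first virus.

First, follow both lines with cell fusing agent virus alone through day six, using microscopy and MTT. Calculate viability within each line as 100 × infected signal / mock signal. Report it beside exclusion, calculated as log10(Zika-only titre / pre-infected titre), and flag titres near the detection limit.

If both lines stay comparably healthy, your conclusion becomes defensible. If the knockout fares worse, report probable cytopathic suppression and leave Ago2's role unresolved. Then centre the work on parental cells, adding an unrelated challenger and healthy, persistently infected cultures. The knockout may not survive long-term infection.

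Evidence for this problem is narrow and correlational, so your own viability measurements matter. Until you have them, name damage as the leading untested explanation and leave out "does not require Ago2".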